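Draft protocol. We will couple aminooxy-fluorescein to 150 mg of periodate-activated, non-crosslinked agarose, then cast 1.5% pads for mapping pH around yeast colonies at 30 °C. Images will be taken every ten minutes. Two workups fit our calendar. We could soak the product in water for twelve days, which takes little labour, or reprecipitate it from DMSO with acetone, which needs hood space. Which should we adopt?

Comments. The map assigns each signal to a fixed place, yet the label will be attached inside a material from which the excess must then escape. Being soluble does not guarantee that escape. A polymer network can give up small molecules very slowly, probably because it holds them loosely, so the bath looks clean while plenty remains inside.

Periodate activates only the ends of agarose chains, so bound fluorescein is scarce and a small residue rivals it. After twelve days in water, expect roughly half the signal to be mobile. That dye could wander or enter the yeast, and you would read the distortion as a pH pattern.

Adopt the second workup, with an overnight acetone soak, which leaves no detectable mobile dye. Work away from light, with solvent-resistant filters.

1. Filter, then rinse with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Dissolve completely in 20 mL DMSO, allowing about 90 minutes.
3. Add acetone until precipitation stops, filter, rinse with 100 mL acetone and soak overnight in 200 mL.
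4. Filter, rinse with 50 mL water and 100 mL acetone, and air-dry for two days.
5. Recast from boiling water and photobleach several 10 µm spots. Follow each for 500 seconds, and one for 1–2 hours, accepting the batch only if none recovers.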